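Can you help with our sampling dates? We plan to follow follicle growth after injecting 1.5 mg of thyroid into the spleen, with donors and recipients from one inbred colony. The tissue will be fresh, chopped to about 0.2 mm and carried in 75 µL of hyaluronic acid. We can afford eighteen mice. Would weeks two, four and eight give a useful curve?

You needn't fear rejection cutting the series short, since your mice are genetically matched.

Before fixing dates, though, consider how little of each starting piece will be far from a blade. When a structure is reduced to crumbs, most of it lies in the injured margin, and there may be too little left to recover.

That is probably why thyroid at your size can vanish by week four. Better oxygen access seems not to compensate in a site that reperfuses in two days or so. Your later samples might hold nothing to count.

Switch to the largest pieces you can safely inject, about 0.7 mm. The same 1.5 mg will pass a 20G needle by deforming slightly. Because labs get mixed results, first use six mice to compare the two sizes at equal mass at four weeks. If the large pieces hold up, put four mice at each of your dates. Expect an early dip in counts, followed by a rise between weeks two and eight.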